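Have you ever wondered, dear colleague, what a label does to the cell wearing it? In fly pupae, the actin marker Utrophin-GFP slows migrating fat cells, probably by stabilising the skeleton that moves them. Tracking nuclei in animals with and without the marker exposes the bias.

Similarly, a genetic line used to light up fly neurons can apparently shorten their branches, possibly through toxicity. Examining more brains from that line merely repeats the error. In both cases, the means of observation seems to alter what is observed, in every sample.

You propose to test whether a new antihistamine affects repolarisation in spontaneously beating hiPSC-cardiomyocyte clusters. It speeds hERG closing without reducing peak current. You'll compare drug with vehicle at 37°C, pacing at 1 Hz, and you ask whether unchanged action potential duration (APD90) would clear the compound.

It wouldn't yet. Your stimulus, like those labels, acts on the working machinery in every group, so extra replicates would share any distortion. Pacing can mask APD differences associated with faster hERG closing, probably because it starts beats before a late-diastolic voltage difference emerges. That comes from genetic variants, so for your drug it is a suspicion, but you risk a false reassurance.

Happily, you can switch your probe off. Record a minute or two of spontaneous beating first, without holding current. Analyse its APD90 as a planned endpoint, and look for a depolarised take-off potential and slower upstroke. Should the drug slow beating, compare at overlapping cycle lengths. Then pace at 1 Hz or less, because faster driving preferentially discards clusters with long action potentials.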